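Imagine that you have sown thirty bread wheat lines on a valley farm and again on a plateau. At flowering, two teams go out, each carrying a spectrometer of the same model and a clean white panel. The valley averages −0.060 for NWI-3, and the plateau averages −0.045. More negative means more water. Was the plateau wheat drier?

You cannot say yet. Matching cases may house different mirrors or gratings, and their effect at 970 nm can survive white referencing.

So stand both teams over the same plots, lush through droughted, and have them trigger together with identical geometry, panel and processing. Take valley instrument minus plateau instrument. If that difference holds steady, add its mean to the plateau data. If it changes with wetness, fit a Deming line. Check the correction on unused plots. Believe only the gap that remains beyond your calibration and sampling uncertainty combined.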